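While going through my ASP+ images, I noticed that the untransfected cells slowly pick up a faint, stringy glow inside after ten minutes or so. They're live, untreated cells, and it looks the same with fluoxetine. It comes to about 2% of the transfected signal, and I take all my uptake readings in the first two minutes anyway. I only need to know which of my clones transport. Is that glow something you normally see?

Yes, that is normal. ASP+ is a lipophilic cation, so a little enters cells without your transporter and collects in mitochondria, drawn by their membrane potential. The stringy pattern is the mitochondrial network, and its persistence in fluoxetine fits with that background entry.

At 2% of the transfected signal, and appearing well after your two-minute readings, it will not affect which clones you call positive. Keep the same timing and imaging settings across clones, compare each with your untransfected or fluoxetine-treated cells, and carry on.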